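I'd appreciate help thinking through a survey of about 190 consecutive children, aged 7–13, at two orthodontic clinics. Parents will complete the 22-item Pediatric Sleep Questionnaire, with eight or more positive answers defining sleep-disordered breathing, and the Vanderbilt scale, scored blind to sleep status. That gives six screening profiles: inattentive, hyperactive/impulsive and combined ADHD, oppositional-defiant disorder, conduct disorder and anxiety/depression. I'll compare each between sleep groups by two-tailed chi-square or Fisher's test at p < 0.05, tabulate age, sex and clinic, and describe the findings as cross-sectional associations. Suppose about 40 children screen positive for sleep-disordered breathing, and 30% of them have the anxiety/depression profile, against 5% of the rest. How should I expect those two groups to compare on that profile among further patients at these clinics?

The supposed result amounts to 12 of 40 children against seven or eight of 150. With no association, both groups would sit near 10%, giving about four cases among the sleep-positive children. Six tests could raise the chance of at least one false positive to roughly a quarter, but this split gives a Fisher's p of roughly 0.0001 or less, far below the corrected threshold of 0.008. Multiple testing is therefore a poor explanation.

Both instruments respond to parental reports, so shared content could also produce a signal. Six sleep questionnaire items concern inattention and hyperactivity, making the ADHD comparisons partly circular. The anxiety/depression items instead cover worry, guilt, sadness and self-consciousness, which do not score directly towards sleep status. Coexisting ADHD symptoms or a parent's readiness to endorse problems could contribute indirectly, but these would also operate in further patients, affecting the explanation more than the repeatability.

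Among further patients screened the same way, the sleep-positive group should again show the anxiety/depression profile considerably more often. The estimate is sixfold, with a rough 95% interval of 2.5 to 14, and a somewhat smaller gap would be unsurprising. Describing this as a cross-sectional association between screening profiles is appropriate.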